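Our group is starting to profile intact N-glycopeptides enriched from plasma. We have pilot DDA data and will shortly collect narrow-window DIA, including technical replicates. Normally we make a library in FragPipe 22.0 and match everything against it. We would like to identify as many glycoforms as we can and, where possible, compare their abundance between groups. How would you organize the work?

Make a direct search of the DIA spectra your main source of identifications, using an engine such as Byonic that works out precursor mass and charge from MS1. Your usual route has a ceiling: in version 22.0, the default glyco-N-DIA export rejects glycans without UniMod identifiers. That can remove almost half your identifications, and supplying further runs or candidate glycans leaves the restriction in place.

Configure the search for two precursors per scan, with tolerances of 10 ppm for precursors and 20 ppm for fragments. Apply a 1% false discovery rate to every run and retain matches that recur across replicates. The MSFragger alternatives are poor replacements. Going through DIA-Umpire recovers around a quarter as much, while labelling the files as DDA recovers next to nothing.

When acquiring, cover the range where your pilot identifications lie. On an Orbitrap Astral, begin at m/z 955–1655, using 3 Th windows, 4 ms injections and 30% normalized collision energy. Raising the energy buys matches at the expense of precursor-specific Y ions.

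For abundance comparisons, export the DDA library and measure its completeness before processing the cohort:

Retention = unique peptide-glycan pairs exported / unique pairs identified.

Calculate this in total and for each composition, then check any composition scoring zero against the builder's UniMod table. Adding table entries or changing to a builder that accepts any mass may help, although neither repair is proven. Recalculate retention afterwards and follow the recovered glycans into the quantitative output. If they remain absent, take coverage from the direct search and describe quantification as partial. MS1 quantification of direct hits is also untested.

Finally, review Y ions and monoisotopic assignments behind major findings. An isotope error can confuse two fucoses with one sialic acid, 1.02 Da apart, and oxidation can make fucose resemble hexose. Peptide-level error control cannot settle these questions. The yields above have narrow support, so confirm them on your replicates.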